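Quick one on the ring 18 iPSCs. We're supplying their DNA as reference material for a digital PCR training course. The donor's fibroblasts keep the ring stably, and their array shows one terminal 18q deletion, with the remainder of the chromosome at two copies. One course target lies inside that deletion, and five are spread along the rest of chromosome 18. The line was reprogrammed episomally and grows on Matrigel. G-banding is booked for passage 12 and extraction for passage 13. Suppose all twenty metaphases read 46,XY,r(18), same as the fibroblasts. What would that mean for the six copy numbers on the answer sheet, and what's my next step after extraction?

The main way a ring line could spoil your answer sheet is by ceasing to carry the ring. Reprogrammed cells can lose it and duplicate the normal homologue, which would restore your deleted target to two copies. But those cells would read 46,XY, and your supposed result contains none. Twenty ring metaphases out of twenty put such cells below about 14% of the dividing population at 95% confidence, and one further passage is unlikely to turn a small minority into a takeover.

The same count argues against substantial monosomy or a population with two rings. Matrigel means there is no feeder DNA to dilute the sample, and leftover episomes should not contribute to ordinary chromosome 18 targets. The straightforward expectation is therefore one copy inside the deletion and two elsewhere.

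What banding cannot establish is that the ring still has the same contents. Sister chromatid exchange can produce dicentric or interlocked rings that break and reseal, gaining or losing sequence. Stability in fibroblasts does not guarantee stability through reprogramming, and picking a clone can fix one altered ring in every cell. A change of a few megabases could still read r(18), because rings band poorly. Your array describes the fibroblasts, and with five targets spread along the chromosome, one could fall in an altered segment. Students would then be marked wrong for measuring correctly, so the values need to rest on the DNA they receive.

Pencil in one copy for the deletion target and two for the other five. I think those values are likely, but an unseen ring rearrangement remains a risk. After extraction, run a SNP array on an aliquot of the passage 13 DNA, and finalise the sheet from its copy numbers at the six target positions before shipping.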